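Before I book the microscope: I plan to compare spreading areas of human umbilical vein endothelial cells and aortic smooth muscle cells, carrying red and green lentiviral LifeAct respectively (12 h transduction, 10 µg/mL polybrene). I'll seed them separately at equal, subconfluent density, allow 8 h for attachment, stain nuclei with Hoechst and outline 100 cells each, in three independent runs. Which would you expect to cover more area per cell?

My first thought is the smooth muscle cells. In culture they tend to be long and broad, with prominent stress fibres, whereas HUVECs are more compact. Eight hours at subconfluent density gives both enough time and room to spread.

Could the labelling change that? Very high LifeAct expression can alter actin organisation, but it would have to shrink one type or enlarge the other substantially to reverse the order, and ordinary expression is unlikely to do so. Integration sites differ from cell to cell, so they won't change the identity of a whole population, and both types get the same brief polybrene exposure.

So I'd still expect the smooth muscle cells to cover more area per cell.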